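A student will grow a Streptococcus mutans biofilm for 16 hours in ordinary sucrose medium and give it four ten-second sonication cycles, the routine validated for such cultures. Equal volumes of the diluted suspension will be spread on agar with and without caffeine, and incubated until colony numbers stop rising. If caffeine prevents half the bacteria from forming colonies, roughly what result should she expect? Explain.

Model answer: The design infers numbers of individuals from numbers of objects, which misleads when one group is more clustered than another. Gene delivery vectors illustrate this, since they can gather after purification and be sized as single large particles.

Caffeine could cause such an imbalance if it acted on the intact biofilm. Four hours of exposure can leave sonication-resistant aggregates, apparently through an induced lectin that binds the matrix, and dispersal must then be calibrated on treated material.

Here, however, the bacteria first meet caffeine on the agar. The biofilm is untreated when sonicated, so four cycles yield single cells and pairs, and both kinds of plate receive the same suspension. She should keep the routine, compare counts directly, and expect roughly half as many colonies with caffeine, or somewhat more than half if pairs are common, since either member can found a colony.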